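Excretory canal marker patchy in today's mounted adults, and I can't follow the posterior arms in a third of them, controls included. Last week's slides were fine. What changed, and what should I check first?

With controls affected too, my best bet is today's mounts, since the canal beads readily under osmotic stress or compression. First look at unmounted adults under a fluorescence dissecting scope.

1. If their canals are continuous, remake the buffer, anesthetic and 2 to 3% agarose pads. Use enough liquid, support the coverslip, and image within ten minutes. Worsening with time on the slide confirms mounting damage.
2. If they are already patchy, check for older adults, starvation or an incubator change, and pick fresh L4s for tomorrow. If the marker is an array, choose bright, uniform parents or thaw the stock.
3. If fresh mounts still look faint, check last week's settings, clean the objective and take a full stack, because the deeper arm can disappear beneath the gut and gonad.

Hold off scoring canal length from today's slides.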